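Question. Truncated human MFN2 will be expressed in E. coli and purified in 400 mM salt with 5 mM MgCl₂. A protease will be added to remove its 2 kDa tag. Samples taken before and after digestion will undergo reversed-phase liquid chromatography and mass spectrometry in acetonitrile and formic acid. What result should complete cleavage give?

Model answer. A protein made alongside its natural ligand may stay bound to it, so that an apparently untreated sample is already in the treated state. In these buffers, MFN2 does retain host nucleotide and is mostly dimeric. That would conceal a response to added GTP, and a binding study would require high-salt, magnesium-free purification.

To affect a measured mass, however, the complex must survive the analysis. The acid and organic solvent unfold the protein, separating its subunits and freeing the nucleotide. Only the covalent chain is weighed.

The preparation can therefore be used unchanged. Expect a chain of roughly 50 kDa that becomes 2 kDa lighter after digestion, with no tagged form remaining.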